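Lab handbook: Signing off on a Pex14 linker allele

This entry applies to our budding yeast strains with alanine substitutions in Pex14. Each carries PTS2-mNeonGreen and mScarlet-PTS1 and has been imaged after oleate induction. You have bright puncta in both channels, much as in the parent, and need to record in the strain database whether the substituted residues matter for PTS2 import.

Most people would first quantify those images and enter "dispensable". However, spare Pex7 can keep cargo arriving even when its recycling is faulty. Do the following before signing off.

1. Make parent and mutant versions with a tetracycline-responsive riboswitch immediately before the PEX7 start codon. Removing the surplus is what makes the assay sensitive. Include pex7Δ to define failed import.
2. Induce all strains for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline, so treatment cannot explain differences.
3. Blot for functionally tagged Pex7, aiming for a matched tenfold drop. Weaken repression if the parent fails, because you need a working reference.
4. Compare peroxisome-to-cytosol ratios at each level. A PTS2 gap appearing only under repression, with PTS1 intact, means the residues are required when Pex7 is limiting.
5. Clear native-expression lysates at 2,000g, pellet at 20,000g, and compare pelleted with total Pex7, because carrier can be trapped while cargo looks normal.

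Until then, enter "No defect was detected at native Pex7, and a role remains open."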